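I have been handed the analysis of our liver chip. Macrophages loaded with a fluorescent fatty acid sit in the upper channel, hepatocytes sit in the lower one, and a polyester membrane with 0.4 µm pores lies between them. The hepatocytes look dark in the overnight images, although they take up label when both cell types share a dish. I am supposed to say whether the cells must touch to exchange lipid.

What could actually reach the lower channel? Albumin-bound fatty acids and exosomes fit through those pores, but large microvesicles and released lipid droplets may not. I don't know the carrier, so the chip itself could be keeping the hepatocytes dark.

Above all, I need a route with no membrane. I will leave labeled, washed macrophages in dye-free medium for 24 hours, spin that medium at 300 × g for five minutes, and keep the supernatant along with any floating lipid. Once I have checked that it contains no cells, it goes onto plated hepatocytes fresh and unfiltered. I will image at 6 and 24 hours beside a chip with the same cell ratio. The final donor wash will be my carryover control.

If the medium labels the cells and the chip doesn't, touching is unnecessary. A plate and a chip also differ in dose and timing, so I will test part of the same medium after 0.4 µm filtration. A drop would hint at large carriers, though I would have to isolate and image them to know.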